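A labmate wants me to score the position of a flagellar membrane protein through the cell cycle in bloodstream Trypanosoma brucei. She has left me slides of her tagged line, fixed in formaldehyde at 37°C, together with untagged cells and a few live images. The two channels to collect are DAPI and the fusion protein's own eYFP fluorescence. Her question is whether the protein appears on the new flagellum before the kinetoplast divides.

Can I use these slides as they are? Warm fixation causes trouble in bloodstream cells when an antibody has to reach something below the variant surface glycoprotein coat. The coat is thought to become a cross-linked screen that persists through Triton treatment. For that sort of experiment I would cool and wash the cells first and fix at 0°C.

Here the light comes from eYFP attached to the protein. No antibody has to get through the coat, and DAPI is a small dye that stains these fixed cells readily. I have no reason to ask for a new preparation.

I'll set the background with the untagged cells, choose an exposure that avoids saturation and use it throughout. As with any fixed fusion protein, I'll glance at the live images to confirm that the pattern has been preserved. Then I'll select cells without looking at the eYFP channel, classify them by their numbers of kinetoplasts and nuclei, and record whether each shows one fluorescent flagellum or two.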